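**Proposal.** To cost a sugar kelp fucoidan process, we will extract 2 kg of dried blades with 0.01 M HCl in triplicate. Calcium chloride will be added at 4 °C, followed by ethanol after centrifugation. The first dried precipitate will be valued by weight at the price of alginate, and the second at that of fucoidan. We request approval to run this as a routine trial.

**Review.** The accounts assign each bulk quantity to a single product. Where other material enters the same quantity, the product is overcounted, however well the replicates agree. Exercise physiologists face this when they treat all fluid not passed as urine as retained. Water lost in stool is booked as a benefit, and a poorly absorbed drink can appear superior.

Here the misbooked material is everything besides alginate in the first pellet. The costing would show alginate revenue that doesn't exist, while hiding fucoidan lost at that step.

This acid releases little alginate from sugar kelp. The calcium precipitate can be mostly other matter, containing more fucose than mannuronic acid, and its weight may overstate alginate severalfold or even tenfold. Alginate can also remain dissolved and contaminate the ethanol product. The available figures are too few to supply a discount.

Before approval, add hydrolysis and sugar analysis of both washed precipitates, plus ash. Measure mannuronic and guluronic acids, fucose and glucose, with a known alginate as a recovery control. Take alginate as 0.907 times the corrected uronic acid mass, and name and value each stream by its measured composition.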